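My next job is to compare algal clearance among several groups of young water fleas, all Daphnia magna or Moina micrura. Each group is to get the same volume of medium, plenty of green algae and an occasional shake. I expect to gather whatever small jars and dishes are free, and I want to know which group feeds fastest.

Assorted glassware will not do. At equal volume, these animals swim and graze more slowly when the water is deep relative to its width, and a few centimetres is enough. My oxygen readings and grazer-free blanks could match perfectly while I ranked containers instead of animals. If I cannot find a matching set, I need to compare clearance in the different vessels side by side, having decided what gap I can tolerate. The simpler course is to reserve identical jars and fill and shake them all alike, so I will do that.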